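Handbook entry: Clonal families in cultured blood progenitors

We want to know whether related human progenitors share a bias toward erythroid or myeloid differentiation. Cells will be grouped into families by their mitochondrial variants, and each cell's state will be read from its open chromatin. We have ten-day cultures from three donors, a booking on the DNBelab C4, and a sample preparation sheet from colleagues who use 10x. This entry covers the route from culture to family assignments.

1. Fix washed, whole cells in 1 mL of precooled absolute methanol for 10 minutes on ice, replacing the sheet's formaldehyde. Family assignment depends on mitochondrial coverage, because an unread variant looks absent. On C4, expect under a fifth of fragments to be mitochondrial with formaldehyde and half or more with methanol. Crosslinks may obstruct PCR in the droplets.

2. Wash in cold PBS, then permeabilize for 10 minutes on ice in buffer containing 0.1% NP-40, without Tween-20 or digitonin. Wash three times and tagment. Keeping cells whole retains their mitochondrial DNA.

3. Pilot before committing the cultures, because the evidence is limited and yield varies by cell type. Check mitochondrial depth and transcription start site enrichment, which methanol should also improve. Assigning cell states requires several thousand unique nuclear fragments per cell.

4. Include a human–mouse mixture and aim for under 1% mitochondrial contamination, since leaked variants can link unrelated cells.

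5. Mask nuclear copies of mitochondrial DNA before alignment, then group each donor's cells by well-covered variants. Validate very rare calls with a sensitive assay, because errors can create false families.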